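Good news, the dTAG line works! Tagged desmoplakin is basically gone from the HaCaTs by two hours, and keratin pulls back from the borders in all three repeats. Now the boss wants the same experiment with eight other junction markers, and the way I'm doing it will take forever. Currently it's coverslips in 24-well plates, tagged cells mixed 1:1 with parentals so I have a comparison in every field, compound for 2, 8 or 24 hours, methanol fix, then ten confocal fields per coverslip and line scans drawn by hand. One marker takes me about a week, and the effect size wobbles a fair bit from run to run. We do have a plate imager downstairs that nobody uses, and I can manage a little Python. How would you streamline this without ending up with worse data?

I'd move to glass-bottom 96-well plates and automated border measurements, after validating the imager on keratin.

1. Run one plate with your known keratin response and image the same wells on both instruments, ideally at 40x. If the imager can't resolve the retraction, use automated confocal positions.
2. Keep the 1:1 mix, but identify genotypes independently, since degraded desmoplakin can't mark the cells reliably. Stable nuclear fluorescence in the parentals works, provided it survives methanol or can be antibody stained.
3. Fit eight markers, three times plus DMSO, and duplicate wells onto 64 wells. Stagger dosing so everything is fixed together, and test each antibody in methanol first. Keep the two hour point, since a partner may leave as its scaffold goes and then return.
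4. Standardise seeding, time at confluence and calcium, which are likely sources of your wobble because desmosomes mature with time.
5. Take about nine fields per well. Segment with Cellpose using an outline stain that survives treatment, then measure border relative to cytoplasmic intensity with scikit-image.
6. Separate tagged/tagged, parental/parental and mixed borders, and normalise tagged to parental within each well. Mixed borders may be affected from one side, so pooling them adds noise. Effects might also reach a neighbour's other borders, so check once against treated parental-only wells. If they differ, use parentals further from tagged cells as your reference.

Run three independent plates, treating each as one replicate, with spare wells for keratin as a positive control. Try the script on your existing images first, checking it against your line scans, and save the confocal for interesting hits.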